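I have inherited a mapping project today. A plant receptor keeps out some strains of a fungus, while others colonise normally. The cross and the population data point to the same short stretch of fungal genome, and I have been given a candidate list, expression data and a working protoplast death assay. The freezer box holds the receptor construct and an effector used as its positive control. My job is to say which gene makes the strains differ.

My instinct is to add each candidate to the receptor and watch for death. But where does that control effector map, and do the colonisers express it intact? If every strain does, mapping could never have seen it. My locus might then encode something that shuts down the response, and it would look inert beside an unstimulated receptor.

So the effector belongs in the screen from the first plate. I will clone candidates from both kinds of strain and confirm that receptor plus effector kills host protoplasts. Then I need reporter readings for receptor alone (B), receptor with effector (D), and both with each allele (S). Effector dose stays fixed, with neutral DNA filling gaps. Receptor-free wells will expose toxicity or reporter effects.

Within each batch, rescue is (S − D)/(B − D). I am looking for at least partial rescue by the colonising allele only, with neither allele moving the baseline.

I do not know how common suppressors are, so I will run the simple pairs alongside. Any hit must also predict which strains colonise.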